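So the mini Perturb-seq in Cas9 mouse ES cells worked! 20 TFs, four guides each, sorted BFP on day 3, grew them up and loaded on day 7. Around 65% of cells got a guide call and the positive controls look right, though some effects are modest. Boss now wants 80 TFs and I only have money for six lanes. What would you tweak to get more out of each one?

I'd put the effort into getting more informative cells per lane, starting with heavier loading. Assuming standard 10x 3' v3.1, aim to recover about 20,000 droplets per lane and accept roughly 15% doublets, many of which you can remove because they carry two guides. GEM-X roughly halves that doublet rate if it's available. Six lanes should leave around 65,000 assigned singlets at your current call rate, or about 700 per TF after controls. Downsample the pilot to that number to see which modest effects survive.

Next, look at the uncalled 35%. If they have good transcriptomes but few guide reads, sequence the guide library deeper, which is cheap, or add an enrichment PCR if you're calling from expression reads. If the library is already saturated, suspect lentiviral silencing, which is common in ES cells. I'd sort for live, BFP-positive cells on loading day either way. Going from 65% to 85% called would be worth nearly two extra lanes.

Modest effects may partly reflect unedited cells and in-frame alleles. Run Mixscape on the pilot and compare guides. A mix of responders and nonresponders suggests incomplete knockout, while a small shift shared across cells and guides is more likely real biology. Reselect the Cas9 line and check it with a reporter before scaling, and aim new guides at DNA-binding domains, where in-frame edits also hurt. Keep four guides for new TFs, use the best two for those already tested, and make 5 to 10% of the pool controls.

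Consider loading on day 4 or 5 too. In fast-dividing cells a response can fade by day 7, perhaps because knockouts are outgrown or compensate, and steady guide counts don't rule that out. This doesn't hold everywhere, so check before spending lanes. Knock out two or three of the modest TFs and qPCR a few targets on days 3, 5 and 7 against matched controls. If effects are stronger early, transduce more cells and skip the expansion. Otherwise stay with day 7, giving extra representation to TFs whose guides dropped out relative to the plasmid pool. Transduce to 20 to 30% BFP and maintain at least 500 cells per guide throughout.

If downsampling says you need far more cells, two or three guides per cell with regression analysis stretches the lanes further. I'd keep that as the fallback, because pluripotency TFs interact strongly.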